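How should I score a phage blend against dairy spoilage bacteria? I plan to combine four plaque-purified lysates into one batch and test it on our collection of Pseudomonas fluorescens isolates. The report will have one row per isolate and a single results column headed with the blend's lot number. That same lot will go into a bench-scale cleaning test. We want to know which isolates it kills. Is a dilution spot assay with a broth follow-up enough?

Yes, that design answers your question.

The composition of a lysate becomes a problem when you credit its activity to one named phage. Three rounds of plaque purification can leave two unrelated phages together, as is known from soil myoviruses on Paenibacillus. Anyone claiming an individual phage's host range should therefore sequence and assemble the stock they tested.

Your only results column belongs to the lot, and that lot is what you will use. If one ingredient held an extra phage, any killing it contributed would still be killing by the lot. Your table would remain correct, so you can run the assay in the normal way.

1. Mix the whole batch thoroughly, record the volumes and titres that went into it, and divide it into aliquots stored under the same conditions.
2. Grow each isolate to a similar density and pour a soft agar lawn.
3. Spot the undiluted blend and a tenfold dilution series. Add a buffer spot, and include a known susceptible strain in each session.
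4. After incubation, record the greatest dilution that gives clearing and whether separate plaques appear. Score clearing without plaques separately, since concentrated lysate can damage a lawn without phage multiplying.
5. For the broth test, grow each isolate with and without the blend at your intended dose and temperature. Take viable counts at the start and at fixed later times, washing away free phage before plating to limit killing on the plate.
6. Repeat with three independent cultures, and apply a threshold for killing that you chose beforehand.

State the dose, temperature and contact time with the table. Report the killing range under the lot number, and take the susceptible isolates forward to the cleaning test.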